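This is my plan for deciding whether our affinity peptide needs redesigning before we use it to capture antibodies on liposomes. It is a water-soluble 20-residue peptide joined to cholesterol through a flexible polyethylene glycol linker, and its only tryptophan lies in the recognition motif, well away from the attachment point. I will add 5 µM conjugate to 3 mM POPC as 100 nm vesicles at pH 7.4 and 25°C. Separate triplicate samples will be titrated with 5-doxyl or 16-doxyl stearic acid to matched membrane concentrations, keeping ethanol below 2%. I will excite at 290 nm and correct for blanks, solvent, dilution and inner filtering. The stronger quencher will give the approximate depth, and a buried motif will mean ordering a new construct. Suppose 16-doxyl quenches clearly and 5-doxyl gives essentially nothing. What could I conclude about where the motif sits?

A nitroxide quenches tryptophan over roughly a nanometre, and the average depths of the 5 and 16 positions differ by about that much or less. Both labels also move widely on their flexible chains. If my tryptophan lay deep in the bilayer, I would therefore expect stronger quenching by 16-doxyl but still appreciable quenching by 5-doxyl. Getting essentially nothing from one probe fits poorly with any depth, and deep burial is already surprising for a soluble peptide on a hydrophilic linker.

Could the measurement create the difference? Ethanol, dilution and inner filtering are corrected, and triplicates make a stray sample unlikely. With 600 lipids per conjugate, crowding should be slight. The 16-doxyl chain can bend back towards the surface, which weakens its value as a depth marker, but a tryptophan that met it there should also meet 5-doxyl.

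What I cannot dismiss is that the probes are different molecules, free to associate with my peptide. Moving the bulky doxyl ring changes the shape of the fatty acid, and a recognition motif with an aromatic residue might bind one isomer, or hold only that isomer's label against the tryptophan. Most of each probe will be in the membrane, leaving too little in water for ordinary collisional quenching, but binding could occur at the surface or draw on that small aqueous pool. Matching membrane concentrations would not prevent it. A fully exposed motif could then look buried, and I would replace a usable construct.

I can test this by repeating both titrations with the peptide lacking cholesterol, in the same vesicle suspension. If selective quenching persists, it does not depend on anchoring. I would also compare acrylamide quenching of the anchored conjugate with that of the free peptide in buffer, since real burial should shield the tryptophan.

From the doxyl result alone, I would assign no depth. I am fairly sure it does not establish burial, though much less sure that binding explains it, and I would order nothing until those two comparisons were done.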